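A platelet biologist would naturally assume that a cell pulling half as hard looks different. Yet mild inhibition of the motor protein myosin cuts force while barely altering shape, probably because a normal-looking skeleton takes little motor activity.

Likewise, yeast carrying a poorly spliced reporter gene can grow well while making almost too little product to see on a blot. Growth needs very little. In both cases, the visible outcome is satisfied long before activity is full.

**Exercise**

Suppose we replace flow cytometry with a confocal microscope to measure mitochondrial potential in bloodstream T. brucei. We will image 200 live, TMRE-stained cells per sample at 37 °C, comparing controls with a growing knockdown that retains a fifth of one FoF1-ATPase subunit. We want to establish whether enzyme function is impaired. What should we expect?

**Solution**

The new instrument still measures an outcome with a reserve behind it, and such outcomes hold steady as the reserve drains. The ATPase corresponds to myosin or splicing, and potential to shape or growth. Expect similar brightness, falsely suggesting intact function. Finer imaging helps in platelets, but is unlikely to help here, where the dye signal itself barely changes.

Instead, restrict the enzyme's ATP supply by blocking the ADP/ATP carrier with carboxyatractyloside. Limited evidence indicates that strong knockdowns become at least tenfold more sensitive, against roughly twofold with the direct inhibitor oligomycin. Induce for four days, run ten threefold dilutions from a piloted millimolar dose, and compare resazurin EC50s with those of uninduced cells.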